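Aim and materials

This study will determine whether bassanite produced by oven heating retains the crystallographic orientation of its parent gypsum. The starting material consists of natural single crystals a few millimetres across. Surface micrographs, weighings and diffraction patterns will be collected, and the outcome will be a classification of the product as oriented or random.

Results will be classified separately by size at heating. Millimetre crystals can look aligned yet become random internally, probably because retained water causes dissolution and regrowth despite ventilation. We will therefore grind part of the unheated stock below 35 µm and heat both sizes for one hour at 130 °C. Fine grains will undergo brief electron diffraction at several positions, and intact pieces will provide X-ray pole figures. Single-crystal bassanite patterns from originally single grains will count as support for inheritance, even if the pole figures are featureless. Because the techniques differ, we will not estimate a crossover size.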